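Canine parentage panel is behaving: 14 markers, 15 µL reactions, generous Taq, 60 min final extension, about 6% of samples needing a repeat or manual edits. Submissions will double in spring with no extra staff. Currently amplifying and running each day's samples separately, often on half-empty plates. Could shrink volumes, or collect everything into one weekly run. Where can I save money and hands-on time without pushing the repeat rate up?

Batch first, but go to two fixed runs a week. Doubled submissions should fill the plates, and repeats can join the next batch. Weekly runs save a little more setup, but a repeat could stretch turnaround to a fortnight.

Hold samples as DNA, or freeze products at −20 °C straight after cycling. In some panels, Taq adds a second untemplated base over days in the fridge, giving peaks one base too long, and generous Taq encourages this. Check yours by rerunning a few products after your longest planned wait and comparing with their fresh traces.

Then make these changes one at a time:

- Drop to 10 µL at the same concentrations, including template, to save a third of your PCR reagents. Going towards 5 µL makes evaporation and pipetting errors more troublesome.
- Freeze single-batch aliquots of premixed primers, and keep DNA in plate layout for multichannel transfers.
- Import sample sheets from your submission records, and use quality flags to focus review on doubtful calls and parentage exclusions.
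- Trim Taq last, if it's still a major cost, in steps of about 20%. The excess may be what gets poor samples through.

Keep the 60 minute extension unless you see peaks one base too long. It takes no hands-on time and limits the split peaks from incomplete A addition that need editing.

Test each chemistry change on 30 to 50 previously typed samples, including weak extracts and edge wells. Require identical genotypes and comfortable peak heights at the weakest marker, and keep the 15 µL recipe for repeats.

Before spring, log repeats and edits separately by marker. If one or two markers cause most of the 6%, adjusting their primers or bins could be your easiest time saving.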